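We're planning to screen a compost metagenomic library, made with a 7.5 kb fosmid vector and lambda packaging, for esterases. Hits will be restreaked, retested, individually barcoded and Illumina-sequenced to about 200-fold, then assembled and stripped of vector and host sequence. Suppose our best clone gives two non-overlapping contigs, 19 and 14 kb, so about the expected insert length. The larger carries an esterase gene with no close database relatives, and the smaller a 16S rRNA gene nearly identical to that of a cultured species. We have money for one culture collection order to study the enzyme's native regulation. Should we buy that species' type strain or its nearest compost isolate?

Either purchase assumes that the esterase and the 16S gene came from one organism, so I would start with why there are two contigs. Poor coverage is unlikely at 200-fold, and restreaking and individual barcoding make a mixed sample unlikely too.

The cleanup could create the break innocently. Host filtering can remove conserved ribosomal sequence, and cutting the vector out of a circle that the assembler opened within the insert leaves two pieces. But stripping also erases evidence of how those pieces were joined. Suppose two unrelated fragments were ligated with a vector copy between them. Then 19 plus 14 plus two copies of 7.5 gives 48 kb, almost exactly a lambda genome. Such a clone should be uncommon, but it would yield just these two contigs. Directly joined fragments could also be packaged.

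This means the expected total length is weak reassurance. Packaging selects molecules of about that size whatever their ancestry, and restreaking preserves a chimera as faithfully as a true insert.

The esterase itself adds doubt. Many type strains have sequenced genomes, so if this one does and carried the gene, your search should have found it. Even with true linkage, nearly identical 16S sequences can belong to strains with quite different accessory genes, and sharing a compost habitat does not establish that an isolate has this one.

I cannot say that the clone is chimeric, but I think the risk of either strain lacking the esterase is substantial, so I would buy neither on this evidence. First sequence the intact fosmid with long reads, leaving the vector in, to see whether both genes occupy one uninterrupted insert with consistent ancestry across the join. If they do, spend the order on whichever strain is shown to carry the esterase, from its genome sequence or a PCR run by whoever holds it.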